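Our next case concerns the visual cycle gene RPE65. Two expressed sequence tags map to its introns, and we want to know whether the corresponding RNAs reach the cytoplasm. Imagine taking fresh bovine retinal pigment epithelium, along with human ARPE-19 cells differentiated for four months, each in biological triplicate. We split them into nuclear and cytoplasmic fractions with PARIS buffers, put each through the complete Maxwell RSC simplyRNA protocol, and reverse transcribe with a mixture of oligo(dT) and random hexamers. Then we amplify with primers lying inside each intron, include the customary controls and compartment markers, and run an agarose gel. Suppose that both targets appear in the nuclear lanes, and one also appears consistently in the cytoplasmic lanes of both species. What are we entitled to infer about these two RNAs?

Detergent fractionation works best on ordinary cultured cells, whose plasma membranes open readily while their nuclei stay intact. Fresh pigment epithelium and long-differentiated monolayers are less cooperative, so nuclear leakage deserves consideration. The compartment markers test this directly, however. Leakage sufficient to give a consistent cytoplasmic band should also bring a nuclear RNA marker into that fraction, and probably the second intronic target. Their absence would make leakage an unlikely explanation.

Standard RNA methods also assume little pigment, whereas these cells can contain melanin, which inhibits reverse transcriptase and polymerase. Inhibition could hide a band but would not create one. Dense melanosomes should largely pellet with the nuclei, where both targets amplified, and the cytoplasmic preparations support amplification of one target too. Gross inhibition therefore does not explain the pattern.

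Primers within an intron will also amplify genomic DNA. The complete simplyRNA protocol includes DNase treatment, though, and the customary controls without reverse transcriptase would reveal enough residual DNA to produce these bands.

With those controls and markers behaving properly, both intronic sequences are transcribed, and RNA containing one of them reaches the cytoplasm in both bovine tissue and human cells. The other is detected only in the nucleus, consistent with nuclear retention or simply with RPE65 pre-mRNA or an excised intron, although a scarce or short-lived cytoplasmic pool remains possible. The gel does not establish what proportion of the first RNA is exported, whether it is translated or functional, or whether it is an independent transcript, a stable intron or part of an alternative RPE65 message. Strand-specific assays and end mapping would address its identity.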